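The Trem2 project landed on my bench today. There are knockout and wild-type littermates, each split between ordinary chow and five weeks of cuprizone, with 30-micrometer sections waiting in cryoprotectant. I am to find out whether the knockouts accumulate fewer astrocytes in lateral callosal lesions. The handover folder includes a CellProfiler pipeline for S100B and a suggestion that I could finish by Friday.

The word that matters is "lateral." S100B would be reasonable at the midline, but in my region it may skip about a third of the GFAP-positive cells. If the knockout merely changes how many astrocytes express it, I could report a loss that never happened. Having a pipeline ready is no reason to accept that.

I am leaning toward GFAP, though the evidence is slim and may not carry over to mutants. So I will first put GFAP, S100B, SOX10 and DAPI on sections from all four groups, always imaging the same lateral position. My denominator will be every SOX10-negative cell with either astrocyte marker. I want the marker that catches most of those cells, about equally in every group, remembering that some astrocytes may show neither.

If GFAP wins, nuclear intensity is useless. I will need three-dimensional nuclear masks with surrounding shells, a rule rejecting fibers that merely pass by, and blinded hand counts for comparison.

Fewer GFAP-positive cells might also just mean weaker reactivity. I will validate ALDH1L1 here and seek agreement before writing "fewer astrocytes."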